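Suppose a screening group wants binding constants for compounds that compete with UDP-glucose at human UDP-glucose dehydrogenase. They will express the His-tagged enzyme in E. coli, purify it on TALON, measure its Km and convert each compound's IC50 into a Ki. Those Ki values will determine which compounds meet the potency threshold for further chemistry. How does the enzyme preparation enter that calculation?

1. Assuming simple competition and negligible depletion of compound, Ki = IC50 / (1 + [S]/Km). This form also assumes that nothing else competes for the site.

2. Ordinary preparations violate that last assumption. About three quarters of their subunits carry UDP-4-keto-xylose, which holds the hexamer inactive and causes a lag.

3. If we approximate it as an equilibrium competitor X with dissociation constant Kx, then apparent Km = Km(1 + [X]/Kx). In practice, the UDP-glucose value roughly doubles.

4. Under that approximation, IC50 = Ki(1 + [S]/Km + [X]/Kx). Converting with the apparent Km yields Ki(1 + [X]/Kx), so compounds look weaker than they are.

5. Recovering Ki therefore calls for eliminating X, which high salt, dialysis and gel filtration fail to do. Wash the resin-bound enzyme with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak has passed. Exclude glycerol, which complexes borate and lowers the pH. Elute with 300 mM imidazole in 50 mM Na/K phosphate, pH 7.8, and dialyze.

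Measure both Km and IC50 on stripped enzyme before applying the potency threshold.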